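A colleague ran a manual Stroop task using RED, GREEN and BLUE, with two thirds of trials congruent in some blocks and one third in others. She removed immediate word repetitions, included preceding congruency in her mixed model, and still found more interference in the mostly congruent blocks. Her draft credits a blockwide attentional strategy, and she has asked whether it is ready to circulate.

Such data can arise because GREEN retrieves whichever response it last received, even several trials ago. In mostly congruent blocks, that disproportionately helps congruent trials. Her precautions leave this intact, and it can explain the entire pattern without strategy or cumulative learning.

She should restore all trials, locate each word's latest occurrence within participant and block, and code whether that response is now correct (+0.5) or not (−0.5). After excluding first appearances and error-affected trials, she should compare the interaction with and without this term. Results elsewhere are mixed, so she needs that check before circulating.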